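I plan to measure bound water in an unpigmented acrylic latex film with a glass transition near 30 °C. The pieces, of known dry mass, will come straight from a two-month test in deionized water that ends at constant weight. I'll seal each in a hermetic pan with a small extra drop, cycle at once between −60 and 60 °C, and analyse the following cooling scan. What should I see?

Most people would ask about evaporation at 60 °C, but your hermetic pans take care of that.

Adding a drop and scanning at once resembles a real mistake, that of measuring before a gradual change has had time to occur. Done with dry film, it gives low bound water and no freezing bound peak, probably because water is slow to move inside. But that depends on there being uptake still to come. Your pieces will have spent two months submerged and stopped gaining, so the drop simply adds to the free water.

Expect a sharp free-water exotherm near −20 °C. If your formulation behaves like similar acrylics, there will also be a smaller signal between −40 and −50 °C, representing around a quarter of the bound water. Go ahead and scan as soon as the pans are sealed.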